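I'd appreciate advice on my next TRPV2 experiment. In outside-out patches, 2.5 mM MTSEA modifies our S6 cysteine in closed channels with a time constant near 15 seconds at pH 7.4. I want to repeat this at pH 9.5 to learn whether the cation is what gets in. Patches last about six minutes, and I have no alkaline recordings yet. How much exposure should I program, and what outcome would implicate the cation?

Start with 120 to 150 seconds of cumulative exposure, and continue if there is no plateau. That allows four to five time constants at a provisional 30 seconds.

The cation falls tenfold at pH 9.5, but millimolar MTSEA can be close to its maximal rate, apparently set by slow uncovering of the cysteine. Twofold slowing is therefore compatible with the cation acting alone. Don't count on extra thiolate to accelerate things, either. This estimate rests on thin evidence, so measure your site's own dependence:

1. Run both 2.5 and 0.1 mM at each pH. This is the essential addition, because it separates saturation from pH effects on chemistry.
2. Interleave reagent-free sweeps, read inhibition after washout, and put cysteine in the pipette as a scavenger.
3. From the measured pH, compute cation concentration as total/(1 + 10^(pH − 8.5)). The remainder is neutral.
4. Graph τ against the reciprocal of each, without forcing the origin.

The cation is implicated if it alone puts all four conditions in the correct order on one rising line. The intercept estimates your limiting time constant.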